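A hasty reader would conclude that mTORC1, a growth regulator, ignores glucose, because it stays on when activated dendritic cells are given galactose instead. In fact, respiration rises as glycolysis falls, and the cells keep their energy. Whenever a second process can deliver the same necessity, interrupting the first looks harmless. Keep that in mind as we turn to malaria.

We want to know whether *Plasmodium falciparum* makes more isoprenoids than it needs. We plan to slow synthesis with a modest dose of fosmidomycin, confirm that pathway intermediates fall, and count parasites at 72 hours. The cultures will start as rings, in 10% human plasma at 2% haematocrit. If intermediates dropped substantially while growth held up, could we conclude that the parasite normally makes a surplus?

Notice that we would have verified the inhibition without asking what kept the cells going, and a substitute supply looks exactly like a low requirement. Synthesis corresponds to glycolysis, and growth to the mTORC1 signal. In place of respiration we have salvage: the parasite takes up lipids called prenols, phosphorylates them and uses them to modify its proteins. We might announce a surplus when imports were covering a shortage.

So the conclusion would not follow. A medium containing only a tenth plasma already blunts fosmidomycin, probably through geranylgeraniol, and stripping its lipids lowers the IC50 around threefold.

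Repeat the titration in whole and delipidated plasma from the same donor. Dialyse after extraction, and restore 30 µM palmitate, 30 µM oleate and 6 µM cholesterol. Neither that medium nor lipid-rich albumin eliminates salvage, so before claiming a surplus, require that growth also withstands the same drop in synthesis in a prenol kinase knockout.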